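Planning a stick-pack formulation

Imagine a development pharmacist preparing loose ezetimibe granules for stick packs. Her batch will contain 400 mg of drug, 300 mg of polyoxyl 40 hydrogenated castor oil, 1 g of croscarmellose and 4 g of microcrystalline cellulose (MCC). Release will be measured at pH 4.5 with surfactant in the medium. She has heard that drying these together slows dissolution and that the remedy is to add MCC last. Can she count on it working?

Yes. For this uncompressed composition, adding MCC after drying gives about double the early release of drying everything together, and about 1.6 times that of a dry blend. Extra surfactant is no substitute, and neither high solubility nor a largely amorphous drug ensures the same speed.

She should dissolve the drug and surfactant in 2 mL of ethanol and distribute the liquid over the croscarmellose. After 24 hours at 40 °C, she should sieve to 0.297–0.850 mm and mix in the dry MCC.

That confidence belongs to ezetimibe powders of this type. Laboratories using other drugs reach different results, and cannabidiol gains from drying onto MCC with silica, for reasons that remain unclear. With tablets, another drug or another superdisintegrant, late addition would be an inexpensive first thing to try.

She can confirm her own ranking with triplicate measurements at 10 and 45 minutes on both routes, equally sieved, and a dry blend. For the stick packs, she should go ahead with MCC as the final addition.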